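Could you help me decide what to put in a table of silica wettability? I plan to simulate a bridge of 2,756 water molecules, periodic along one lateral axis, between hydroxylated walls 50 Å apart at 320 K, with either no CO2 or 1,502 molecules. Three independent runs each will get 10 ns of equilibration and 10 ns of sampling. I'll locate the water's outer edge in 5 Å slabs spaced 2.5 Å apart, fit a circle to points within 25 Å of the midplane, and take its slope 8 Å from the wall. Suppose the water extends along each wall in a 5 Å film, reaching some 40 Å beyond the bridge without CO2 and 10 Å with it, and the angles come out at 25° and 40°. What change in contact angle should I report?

A circle is normally a reasonable description of a meniscus in a 50 Å gap, since gravity is negligible and curvature is nearly uniform away from the walls. Imposing that shape on the central region should cost only a few degrees, too little to explain 15°.

The difficulty is which points enter the fit. A window extending 25 Å from the midplane covers the whole gap, and the hydroxylated walls hold a film as well as the bridge. In the slabs nearest each wall, the outer edge of the water is therefore the film's tip, about 40 Å beyond the bridge without CO2 and 10 Å with it. These displacements are comparable to the meniscus radius and will pull strongly on the fit, by different amounts in the two conditions. Evaluating the slope 8 Å from the wall does not remove their influence.

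The angles also imply fragile geometry. At 17 Å from the midplane, a centred circle gives cos θ = 17/R, so 25° and 40° correspond to radii of roughly 19 and 22 Å. Neither circle reaches the wall, and a radius change of just over 3 Å accounts for the entire difference.

The 15° increase should not go in the table, because film retraction could produce much or all of it. Refit the same trajectories using only slabs clear of the film, within about 15 Å of the midplane, and check stability as that window narrows. Report the refitted angles at a stated reference plane, with film lengths listed separately. The true change cannot be determined until that refit is done.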